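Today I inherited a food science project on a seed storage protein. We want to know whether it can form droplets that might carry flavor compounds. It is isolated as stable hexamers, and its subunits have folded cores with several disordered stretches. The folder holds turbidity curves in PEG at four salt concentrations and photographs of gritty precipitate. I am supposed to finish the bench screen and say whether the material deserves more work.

Every sample so far began as hexamers. If assembly restrains the disordered stretches, PEG may just be precipitating whole particles, and more salt conditions would tell me little about the subunits.

My first job is a urea series, with light scattering for size and circular dichroism for structure. I want the lowest level that gives separate subunits with folded cores, because any excess works against droplets. The 3 M starting figure comes from a single unrelated protein, so I need my own number. If unfolding comes first here, this route is closed.

Supposing I need 2.5 M, I will equilibrate protein in 3 M, provided the core holds, then add an equal volume of buffered 2 M urea, 20% PEG and 200 mM NaCl. Omitting urea from that second solution would leave only 1.5 M and invite reassembly.

I will score by microscope against protein in buffer, in urea alone, and in PEG with salt. I should also request a recombinant variant that cannot form hexamers. If it gives droplets without urea, I can credit disassembly rather than damage to the fold.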